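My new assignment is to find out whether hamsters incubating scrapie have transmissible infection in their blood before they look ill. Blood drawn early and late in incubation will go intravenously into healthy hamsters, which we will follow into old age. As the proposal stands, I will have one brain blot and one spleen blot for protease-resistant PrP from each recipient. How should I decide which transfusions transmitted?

A negative blot arises whenever the sampled tissue holds too little protease-resistant PrP to detect, and that can happen in an infected animal. In mice and macaques given vCJD blood intravenously, over half of neurologically sick recipients are blot-negative, and at least some harbour prions. Some have deposits only in the cord, while others have no detectable abnormal PrP. This is not established for hamster scrapie, so I need to check before calling early blood harmless.

First, I need controls of the same age given uninfected hamster blood, and a record of weakness and other neurological signs for every animal.

Second, all necropsies, including those of healthy survivors, must yield fixed and frozen brain with brainstem, spleen, and cervical, thoracic and lumbar cord with dorsal roots. I cannot go back for discarded cord.

Third, I will do PrP immunohistochemistry, cord included, regardless of the blots. SAF-32 works in mice, but I must verify my staining on positive and aged negative hamster cord.

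Fourth, spongiform change and vacuolation will be scored blind for each brain region and cord level, since unstained tissue can still be diseased. Matching changes in controls would make me suspect age, the transfused blood or artefact.

Fifth, unexplained signs or lesions without abnormal PrP will count as suspected disease. I will exclude other causes and bioassay some cases, scoring those recipients just as fully, since in the vCJD models transmission is partial and often blot-negative again. Negative amplification assays cannot clear them, as these miss infectious macaque tissue. Nor would blot-positive controls given crude brain homogenate validate my scoring for blood.

I will amend the proposal accordingly, and report early and late attack rates both with and without spinal-only, symptom-free and suspected cases.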